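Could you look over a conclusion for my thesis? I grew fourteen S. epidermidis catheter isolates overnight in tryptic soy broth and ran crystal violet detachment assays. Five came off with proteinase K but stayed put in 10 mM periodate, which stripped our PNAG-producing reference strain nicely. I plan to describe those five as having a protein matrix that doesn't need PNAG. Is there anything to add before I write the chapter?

A biofilm can need PNAG and still withstand periodate, probably because oxidation opens sugar rings without severing the chain. Your reference cannot vouch for other isolates, and needing protein doesn't exclude needing PNAG.

Regrow the five and give washed wells the PNAG-cleaving enzyme dispersin B (20 µg/ml, 30°C, 30 minutes) or buffer. Include periodate wells to check whether it misses PNAG in your hands, since this happens in some labs and not others. Call any isolate that also detaches with dispersin B mixed. Until then, write "protein contributes; PNAG undetermined, possibly mixed".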